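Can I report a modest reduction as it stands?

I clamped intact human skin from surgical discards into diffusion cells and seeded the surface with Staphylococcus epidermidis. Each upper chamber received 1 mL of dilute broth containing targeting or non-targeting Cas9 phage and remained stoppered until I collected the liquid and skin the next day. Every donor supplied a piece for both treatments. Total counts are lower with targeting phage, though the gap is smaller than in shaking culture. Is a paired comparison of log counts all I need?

Best answer: Yes, that analysis suits your experiment.

The thing I look for when Cas9 phage underperforms on skin is whether the dose dried. A few microliters on an uncovered surface may last only about 15 minutes, while the cells need hours to make the payload and die. Water loss probably interrupts that process, and in such a setup I would suggest a hydrogel before judging the construct. Your bacteria, however, sat beneath a milliliter of liquid in a stoppered chamber, and the liquid was still there at harvest. You have no reason to repeat the work with gel.

For each piece, add the colony-forming units recovered from the liquid to those from the skin and take log₁₀ of the total. Within each donor, subtract the targeting value from the non-targeting value. Report the average difference and its confidence interval, with the number of donors as your sample size.

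Describe the result as guide-specific killing on liquid-covered skin, and give the dose and exposure time. The smaller effect is a legitimate finding for those conditions.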